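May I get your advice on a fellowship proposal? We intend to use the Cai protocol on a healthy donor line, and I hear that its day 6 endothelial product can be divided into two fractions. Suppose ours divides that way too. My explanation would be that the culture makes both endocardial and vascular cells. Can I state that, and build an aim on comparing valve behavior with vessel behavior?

Offer it as your hypothesis. You can say outright that live sorting divides this protocol's CD31+ CD144+ pool into LEPR+ CLDN5− and CLDN5+ fractions, and that both survive replating. You can also say that LEPR marks endocardium, including valves, and CLDN5 marks vessels in human fetal heart.

A mixture is a likely explanation, but a single immature population with a marker gradient would split too. Nor should you presume different behavior: both fractions express high H19 and become spindle-shaped when it is knocked down.

Make identity your first aim. From live CD144+ cells in your line, sort both fractions using fluorescence-minus-one boundaries and an unfixed CLDN5-positive control, and keep some undivided pool. Avoid selecting on NPR3, as its RNA is undetected in fetal valve endothelium. Ask whether the LEPR+ CLDN5− cells gain ADGRG6, ART4 and TMEM108 and lose PDGFB, A2M and PREX2 relative to both other samples, then test for valve genes.

Write "candidate endocardial fraction" for now, and make the behavioral aim conditional on those results.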